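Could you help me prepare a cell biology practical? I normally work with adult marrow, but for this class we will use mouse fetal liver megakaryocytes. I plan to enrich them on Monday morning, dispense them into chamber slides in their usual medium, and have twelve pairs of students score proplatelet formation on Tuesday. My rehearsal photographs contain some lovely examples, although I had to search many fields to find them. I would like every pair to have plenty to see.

Fill Monday's slides with serum-free DMEM. The usual medium supports continued cycling, whereas proplatelets emerge almost only during G1. Taking serum away appears to pause mature cells there, so more should extend by Tuesday.

Beforehand, give the liver cells three to four days in DMEM with 10% serum and 50 ng/mL thrombopoietin so that they can become polyploid. Once they leave the albumin gradient, rinse gently without serum and resuspend in the warm, serum-free medium without delay. If you use marrow as a backup, add its customary 100 U/mL hirudin during growth. It can do without hirudin once starved.

Labs have had mixed success, and the favourable evidence comes from just one, so rehearse with three independent preparations, each divided between the two media at matched thrombopoietin. Capture hourly images for 24 hours and compute 100 × megakaryocytes bearing proplatelets / megakaryocytes counted. Check survival and totals to exclude loss of round cells, and confirm beading and tubulin staining.

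Give students a serum-containing chamber as well, because starved cells display smaller, more abundant tips.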